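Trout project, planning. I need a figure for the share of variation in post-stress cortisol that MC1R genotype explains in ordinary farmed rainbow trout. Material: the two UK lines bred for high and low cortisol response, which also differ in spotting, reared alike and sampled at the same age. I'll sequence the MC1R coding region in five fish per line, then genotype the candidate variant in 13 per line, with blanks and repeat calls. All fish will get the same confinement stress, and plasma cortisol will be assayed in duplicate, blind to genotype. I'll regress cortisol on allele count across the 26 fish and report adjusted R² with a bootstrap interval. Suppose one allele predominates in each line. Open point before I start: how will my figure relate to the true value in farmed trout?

The obvious reading is that adjusted R² estimates the share of cortisol variation due to MC1R, with a wide interval because there are only 26 fish.

The difficulty is where those fish come from. The lines were bred apart for cortisol response, so they differ at the loci that responded to selection and at many others through founder effects and drift. If one allele predominates in each, allele count is nearly a label for line. The regression will credit MC1R with much of the whole between-line difference, even if the variant does nothing. The spotting difference adds no independent support, since it could have become associated with line in the same way.

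For the figure to transfer, MC1R would have to account for most of that divergence, with similar allele frequencies and background variance on farms. That is implausible for a polygenic trait sampled from selected extremes. Adjusted R² corrects only for the number of predictors, and the bootstrap resamples the same confounded fish. Adding line as a covariate leaves almost no genotype variation to analyse.

An F2 cross could test whether the region segregates with cortisol. The farm figure needs several hundred unselected fish from many families, with relatedness included in the model.

The confounding decides it. My figure will very probably be a large overestimate, the true value could be zero, and I should report these 26 fish only as a comparison between lines.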